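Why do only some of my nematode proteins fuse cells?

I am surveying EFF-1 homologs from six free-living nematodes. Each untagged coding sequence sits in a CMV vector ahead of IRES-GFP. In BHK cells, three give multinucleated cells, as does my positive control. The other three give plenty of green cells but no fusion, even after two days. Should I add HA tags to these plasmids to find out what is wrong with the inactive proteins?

Best answer: Remove the IRES-GFP and test again before tagging anything. That cassette can make a weak, functional fusogen look inactive. It may lower upstream expression below what fusion requires, and because GFP is translated independently, the cells could still glow. The cause is unproven and the evidence is qualitative, so only a direct retest will tell you whether your family is affected.

1. Put each untagged ORF alone on its transcript, using one backbone throughout. Your three positives already count as fusogens, but move them too if you want a ranking.
2. Check delivery with a separate GFP plasmid in neighboring wells. If you prefer to co-transfect it, confirm that weak positives still fuse.
3. Add an easily transfected line such as 293T, and run empty vector and a known fusogen in both lines. Disregard negatives wherever the known fusogen fails.
4. Stain nuclei and F-actin, fixing old and new constructs at the same times, say 18 and 48 hours.
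5. Score how often syncytia occur and how large they are. Average two diameter measurements for each of at least 30 syncytia across four wells, then compare constructs by Kruskal-Wallis and Dunn's tests.
6. Only then use tags to examine protein expression and location, keeping the IRES versions as evidence of transcript. Check each against its own plain counterpart at matched times. A tag can itself reduce or misplace a protein, so adding HA now would leave you with two possible artifacts. Your control's tolerance of a modification cannot vouch for a weaker homolog.

If a protein repeatedly fuses cells only from the plain plasmid, call it fusogenic with construct-dependent detection. If every version fails, report no detectable fusion under your conditions and look into expression and surface delivery.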